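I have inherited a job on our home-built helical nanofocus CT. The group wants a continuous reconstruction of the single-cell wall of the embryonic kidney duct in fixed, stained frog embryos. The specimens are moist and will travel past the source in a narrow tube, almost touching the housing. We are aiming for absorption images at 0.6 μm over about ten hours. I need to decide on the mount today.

These images get their magnification from keeping tissue beside the source for hours, so radiant heat reaches it on a helical path too. That can smear or distort the duct wall, and no alignment routine restores its shape. I will therefore sleeve the whole scanned length in layers of reflective Mylar. I will embed in cocoa butter, whose crystals should leave the background smooth enough for plain thresholding. The sleeve's benefit is poorly quantified, so I will try a spare with it on, then off.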